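A nuclear import assay is meant to show how much protein enters the nucleus. You open the cell's outer membrane, add your protein, and compare the nucleus with its surroundings. Unfortunately, the protein can also cling to leftover cytoplasm, and that bright background makes import look feeble.

Now visit a radiochemistry lab, where someone labels a few micrograms of peptide for imaging. The product prefers water, and still most of it can stay behind on ordinary glass. In both places, what everyone regarded as scenery is collecting molecules.

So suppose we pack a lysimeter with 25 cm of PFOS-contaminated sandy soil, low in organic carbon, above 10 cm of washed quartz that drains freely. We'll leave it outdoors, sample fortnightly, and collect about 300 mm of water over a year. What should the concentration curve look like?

Ask yourselves what the scenery is here. It's the quartz, and when a scarce solute meets that much surface, even modest attraction can remove most of it. Our bottle, like the radiochemist's syringe, gets the leftovers. Expect a low curve that understates what the soil releases.

But don't borrow the radiochemist's cure of coating the glass. These grains bind little. PFOS sits where water meets air in the drained pores.

No analogy gives you the size, so write this down: about 65 mm of drainage for every centimetre of sand, give or take severalfold. Ten centimetres could postpone the main breakthrough for two years! I'd leave the bed out and try fine stainless mesh on a perforated plate, which should help but remains unproven. Run PFOS alongside bromide at realistic unsaturated flow, because flooding removes the very interfaces you're testing for. And if you keep any underlayer, extract it afterwards, water and all.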